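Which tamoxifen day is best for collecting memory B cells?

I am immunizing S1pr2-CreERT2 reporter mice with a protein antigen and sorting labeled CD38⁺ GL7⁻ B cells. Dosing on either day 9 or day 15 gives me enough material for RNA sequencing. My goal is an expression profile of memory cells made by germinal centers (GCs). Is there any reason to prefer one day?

Your labeled cells arise by two routes. Some expressed S1pr2 inside a GC, while others expressed it as activated cells and became memory directly. The second route continues throughout the response, so on either day roughly half your sample could be a transcriptionally different population.

What separates them is how much they have divided. Use ZsGreen as your fate reporter and breed in Vav-tTA and Col1a1-tetO-H2B-mCherry. Three days before tamoxifen, give 2 mg doxycycline intraperitoneally, followed by six days of water containing 1 g/L doxycycline and 5% sucrose. Cells now lose half their mCherry per division. Harvest three to ten days after tamoxifen and keep the mCherry-low green memory cells, using each mouse's GC and follicular cells as low and high references. These will be mostly GC-derived, although some cells divide extensively elsewhere.

Resist the shortcuts. An IgM⁻ IgD⁻ gate throws away over half of what you want, and antigen bait may preferentially catch what you don't.

Not every lab finds the same pattern, so test whether your low fraction really has more mutations and higher CD80 and PD-L2.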